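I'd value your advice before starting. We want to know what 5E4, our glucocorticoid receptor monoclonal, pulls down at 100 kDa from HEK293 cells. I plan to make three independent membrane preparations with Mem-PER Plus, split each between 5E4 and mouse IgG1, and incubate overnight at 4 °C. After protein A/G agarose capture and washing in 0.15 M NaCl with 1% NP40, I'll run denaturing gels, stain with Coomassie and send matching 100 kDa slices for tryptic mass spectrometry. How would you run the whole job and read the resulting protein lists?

Could the membrane preparation itself manufacture the top hits? It determines which proteins are available, and will deplete cytosolic receptor, so a weak receptor signal wouldn't show that 5E4 can't bind it. But both antibodies see the same extract, so proteins that are merely abundant or sticky after extraction should appear with IgG1 too. Repeated enrichment with 5E4 alone would be real capture from that fraction, so I'd keep the preparation.

Use protease inhibitors and equal amounts of input, antibody and beads, and wash each pair identically. Cut matching slices even where the control lane looks empty, and run blanks between injections. Search against human proteins plus common contaminants at a 1% false discovery rate, requiring at least two unique peptides. Then compare intensities within each pair, looking specifically for NR3C1.

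Go ahead as planned, and call proteins strongly enriched over IgG1 in all three preparations your 100 kDa 5E4 pull-down from HEK293 membranes. For any besides the receptor, blotting after knockdown will help distinguish direct recognition from co-precipitation.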